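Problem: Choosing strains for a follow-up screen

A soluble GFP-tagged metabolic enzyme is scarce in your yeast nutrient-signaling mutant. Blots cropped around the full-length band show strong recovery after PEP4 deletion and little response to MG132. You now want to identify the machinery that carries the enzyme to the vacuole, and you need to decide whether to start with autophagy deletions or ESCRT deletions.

Solution: Establish delivery first, because both screens assume it. Even full recovery could be indirect, possibly through altered nutrient signaling, although that mechanism is unproven. Stain the double mutant with CMAC and locate the recovered enzyme. In the mutant retaining Pep4, look for luminal fluorescence and, on uncropped blots, free GFP near 27 kDa. Compare mobility across strains with and without phosphatase, since lost phosphorylation points upstream. Screen transport genes if you find vacuolar accumulation and Pep4-dependent GFP release. If the enzyme stays cytoplasmic, there may be no transport route to find.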